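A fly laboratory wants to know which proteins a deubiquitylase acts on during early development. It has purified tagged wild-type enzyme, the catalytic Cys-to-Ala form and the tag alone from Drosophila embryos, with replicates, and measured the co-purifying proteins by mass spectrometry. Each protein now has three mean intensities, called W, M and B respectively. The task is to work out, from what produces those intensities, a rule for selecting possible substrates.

Select on W/B in its own right, and add whatever passes on M/B. A simple competition model shows why.

At equal bait recovery, let S be the specific signal from a substrate bound to wild type, so W = B + S. Disabling catalysis can prolong binding, multiplying S by a trapping factor T. However, the mutant may also hold free ubiquitin. With ubiquitin concentration U, dissociation constant K and scarce substrate, the fraction of mutant left available is f = 1/(1 + U/K). Hence M = B + STf, and

(M − B)/(W − B) = Tf.

Requiring M to exceed W therefore works only when Tf exceeds one. If ubiquitin binds very tightly, f approaches zero and M sinks to background even for a true substrate. In contrast, W/B = 1 + S/B does not depend on f.

Start each background comparison at twofold enrichment and a 5% false discovery rate, and retain wild-type-only proteins for catalytic testing. The competition is inferred from slender evidence, so look for mutant-specific mono- and di-ubiquitin by blotting the embryo pulldowns.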